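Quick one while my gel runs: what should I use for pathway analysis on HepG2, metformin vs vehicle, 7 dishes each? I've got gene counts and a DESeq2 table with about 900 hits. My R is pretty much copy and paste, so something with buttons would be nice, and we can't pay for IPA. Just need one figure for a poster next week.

Use ShinyGO, which is free, runs in your browser and makes a poster-ready dot plot.

- Split your hits (adjusted p below 0.05) into up and down lists, and run each with human as the species.
- Upload every gene with a non-NA adjusted p as the background, or liver pathways may look enriched simply because these are HepG2 cells.
- Choose Hallmark for a short, readable result, or KEGG for more metabolic detail, with FDR below 0.05.
- Export up to ten pathways per direction as PDF or SVG, and put the panels side by side.

If little comes up, try the free GSEA desktop app in Preranked mode with classic scoring, on all expressed genes ranked by DESeq2's stat column. With very similar dishes, abundant genes get outsized scores, so the default phenotype permutation can give false pathways. Preranked ignores correlation between genes, so treat borderline hits cautiously.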